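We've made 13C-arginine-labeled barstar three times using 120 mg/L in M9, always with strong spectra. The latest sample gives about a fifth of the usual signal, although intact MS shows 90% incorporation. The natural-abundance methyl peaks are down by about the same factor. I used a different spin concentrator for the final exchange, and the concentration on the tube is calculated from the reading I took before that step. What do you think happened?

You most likely lost about 80% of the protein in the final exchange. The natural-abundance methyls don't depend on labeling, so their matching drop points to less protein in solution. Spin the sample and remeasure A280 against its buffer, then consider these in order:

1. The protein passed through the membrane. Barstar is only about 10 kDa, so a 10 kDa or larger cutoff, or a damaged membrane, can let it through. If you kept the flow-through, check it on a gel and recover the protein with a 3 kDa unit.
2. It stuck to the membrane or precipitated there. Suspect this if the flow-through is empty. Rinse the membrane gently with buffer to recover what you can, and return to your old concentrator.
3. If A280 matches the label, suspect aggregation or the measurement. Run an old sample with the same settings, checking tuning, shims, pulses and gain. If that looks normal, check the new sample by gel filtration, and confirm its pH and, for wild-type barstar, fresh reductant.

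If the protein is simply dilute, concentrate it into a Shigemi or 3 mm tube, since recovering the same signal-to-noise by averaging would take 25 times longer.

Keep the labeling protocol as it is. Next time, save every flow-through until you have measured the final concentration.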